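Dear colleague,

What else comes with a stock, besides the thing you ordered? A mouse colony purchased for gradual retinal degeneration may also carry a faster-acting mutation, in an exon that the customary test never reads. When two carriers breed, some pups lose their photoreceptors early, and the advertised mutation looks worse than it is.

A protein grown in E. coli may come with phosphate attached, probably by the bacterium's kinases. Mass spectrometry then finds sites that the experimenter credits to an added enzyme. In both cases, the source has contributed something that is read as a result.

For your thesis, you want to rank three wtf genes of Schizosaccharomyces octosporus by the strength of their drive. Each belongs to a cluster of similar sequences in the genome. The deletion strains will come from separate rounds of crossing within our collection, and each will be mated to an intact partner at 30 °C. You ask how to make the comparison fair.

Each gene will be measured in material with its own history, so differences among the stocks can masquerade as differences among the genes. Your strains are the mouse colony, a PCR of the target alone would be the test that reads the wrong exon, and an inherited antidote would be the unrequested phosphate. It would lower transmission, perhaps putting your strongest driver last. Unlike the recessive mouse mutation, it could matter when just one parent carries it.

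We know that in S. pombe, gene conversion can create a suppressor from a paralog during normal strain building. I can only suspect it in your species, so please check. For each driver, list the closest paralogs, with antidote-only genes at the top. Amplify them from unique flanks and sequence them fully in both parents of each cross, since short reads can land on the wrong copy. Look for stretches borrowed from the driver and for changed repeat numbers. Where you find a suspect, delete it in both parents, compare crosses with and without it, and base your ranking on the crosses that lack it.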